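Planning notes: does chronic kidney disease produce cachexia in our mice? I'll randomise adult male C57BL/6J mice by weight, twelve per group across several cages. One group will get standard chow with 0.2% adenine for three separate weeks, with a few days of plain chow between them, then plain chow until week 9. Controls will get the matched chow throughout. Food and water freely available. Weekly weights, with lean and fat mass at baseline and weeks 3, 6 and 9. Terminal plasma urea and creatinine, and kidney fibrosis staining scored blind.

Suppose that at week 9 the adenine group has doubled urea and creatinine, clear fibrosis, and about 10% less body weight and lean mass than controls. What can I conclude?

Your urea, creatinine and fibrosis would establish chronic kidney injury, but adenine has another route to a smaller mouse. Mice find it unpalatable and eat substantially less, which can easily take 10% off their weight and reduce lean mass. Your freely fed controls do not share that restriction. The final four to five weeks on plain chow allow catch-up, but any incomplete recovery would look just like cachexia at week 9.

Controls will also probably keep gaining, so finishing 10% below them need not mean ongoing wasting. Your serial measurements help here. An early drop followed by regain despite persistent uraemia argues against cachexia, whereas continued lean loss after adenine withdrawal supports it. I expect the drop and regain.

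You could conclude that this regimen causes kidney disease with lower body weight and lean mass, but not that the kidney disease caused cachexia. Record food intake, allowing for spillage, and add a group pair-fed to the adenine mice throughout. Measure body composition when adenine ends, and add terminal muscle weights and grip strength, since lean mass also tracks water. A persistent muscle deficit relative to pair-fed mice would support wasting beyond the effect of reduced intake.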